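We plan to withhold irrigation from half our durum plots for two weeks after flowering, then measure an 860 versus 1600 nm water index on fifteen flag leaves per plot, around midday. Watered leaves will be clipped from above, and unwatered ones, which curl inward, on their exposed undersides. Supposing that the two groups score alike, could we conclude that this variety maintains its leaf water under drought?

Your treatment also decides how the measurement is taken. Whenever a score has a second contributor that differs between groups, the favoured group gets an unearned lift, which can erase a real gap as easily as create a false one. Brain imagers meet this when one image filter outscores another simply because it averages less, and its anatomical sophistication gets the praise. They need to compare filters at equal averaging.

In your case the lift goes to the unwatered plants. It could cancel a real loss of water, and you would call a susceptible variety tolerant.

The underside of a wheat flag leaf reflects more in the near infrared and less near 1600 nm, so it scores as wetter. You wouldn't guess this from the strong water bands, which favour the upper face, and the cause is probably structure or composition.

Equal scores would therefore settle nothing. Gently flatten the leaves and scan both faces in both treatments. Test for face, treatment and their interaction, since the gap can change with irrigation. Then compare like faces, or fit the PROSPECT leaf model for equivalent water thickness, which on limited evidence responds to treatment without detectable face bias.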